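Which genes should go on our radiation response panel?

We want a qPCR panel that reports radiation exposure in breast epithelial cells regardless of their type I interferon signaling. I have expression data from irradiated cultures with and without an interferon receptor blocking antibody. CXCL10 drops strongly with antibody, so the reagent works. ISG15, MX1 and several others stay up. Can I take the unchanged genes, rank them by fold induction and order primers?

A list like yours can arise when an antibody leaves a little receptor activity and genes differ in how much they need. Those requiring plenty of interferon fall, while those saturated by a trace stay up. Your filter could therefore select the most sensitive interferon reporters, especially as ISG15 and MX1 are known targets.

Before ordering the panel, dilute IFNβ across unirradiated cells until every candidate returns to baseline, using your intended harvest time. Include CXCL10, and use its curve to convert its antibody-treated level into residual interferon activity. Any candidate saturated at that dose has not really been tested.

The decisive step is to titrate antibody against a fully inducing IFNβ dose that covers likely endogenous exposure, looking for a nontoxic concentration that brings each responsive candidate near baseline. Then compare mock, radiation and IFNβ with and without it. Cross-check with IFNB1 knockdown, measuring protein in lysate and medium, because partial depletion has the same weakness.

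Rank the genes whose radiation response survives verified blockade. Mark any whose IFNβ response you cannot block as unresolved, and leave them off.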